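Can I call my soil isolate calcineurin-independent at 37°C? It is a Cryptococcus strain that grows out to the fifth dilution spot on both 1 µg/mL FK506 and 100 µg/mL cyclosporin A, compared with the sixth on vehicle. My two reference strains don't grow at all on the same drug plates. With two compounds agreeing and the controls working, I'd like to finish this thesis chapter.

Not yet. Your controls prove the compounds are active, but calcineurin could still be working inside your isolate. Having separate binding partners doesn't prevent both drugs from underperforming in the same cells. Treat that one lost spot as a probable minimum, and expect a knockout to lose more. Get two independent catalytic subunit deletions per background and score them against their parents without drug, allowing for defects at 24°C. Then run triplicate shaken cultures for up to 96 hours, because a knockout that beats the reference knockouts on plates can lose that edge in liquid.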